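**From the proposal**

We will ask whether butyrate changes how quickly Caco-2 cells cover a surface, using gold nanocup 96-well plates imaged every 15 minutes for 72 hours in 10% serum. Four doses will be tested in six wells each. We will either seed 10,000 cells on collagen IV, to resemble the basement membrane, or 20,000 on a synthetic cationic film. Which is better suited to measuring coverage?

**Review**

I would choose by considering how little of the sample this instrument can see. A method sensitive only at an interface rewards whatever packs the most material against that interface, and the most natural substrate need not do so.

Your question concerns coverage and doesn't depend on a particular matrix. If the collagen wells start with fewer cells, less closely attached, their curves will be weak and irregular, and a modest butyrate effect could be missed.

Take the second option, and specify polyethyleneimine (PEI). The particular polymer matters, because with Caco-2 on these plates PEI can give better attachment and signal than poly-L-lysine, which is also cationic, as well as collagen IV or bare gold. Expect a stable signal from 20,000 cells and a sparse one from 10,000, though 20,000 may not be the optimum. Since other groups' results are mixed, budget for a pilot comparing coatings at equal cell numbers.

The method should state that wells and blanks receive 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, followed by two sterile water washes to remove toxic free polymer. Record baselines in the appropriate butyrate medium, then seed 20,000 cells in 100 µL of the same. Retain a few collagen wells at that density, because whether PEI binds charged supplements or hides their effects on attachment is unknown.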